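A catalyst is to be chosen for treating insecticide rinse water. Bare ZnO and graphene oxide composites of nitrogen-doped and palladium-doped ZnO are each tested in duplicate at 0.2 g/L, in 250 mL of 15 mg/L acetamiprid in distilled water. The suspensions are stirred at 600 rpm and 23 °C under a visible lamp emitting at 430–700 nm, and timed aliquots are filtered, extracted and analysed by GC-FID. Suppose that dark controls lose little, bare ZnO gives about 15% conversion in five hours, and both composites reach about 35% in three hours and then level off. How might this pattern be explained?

Let's start with where the light goes. ZnO has a band gap near 3.2 eV, so it barely absorbs above 430 nm, and we can attribute its slow conversion to defect or surface states. Doping can add visible absorption, while graphene oxide and palladium can accept electrons and slow recombination.

Could the lamp be destroying acetamiprid directly? It absorbs around 245 nm, far from our lamp's output, and distilled water supplies no sensitiser. Even if we assigned all of bare ZnO's loss to photolysis, that would be roughly 9% at three hours, well short of 35%. Could graphene oxide simply be adsorbing it? The dark controls say very little is lost that way.

Now we turn to the plateau. With about 10 mg/L left, first-order decay should continue, reaching roughly 50% by five hours. Levelling off therefore suggests that the catalysts are losing effectiveness.

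Our best reading is that both composites give real, enhanced visible-light photocatalysis, which stalls as intermediates occupy sites and compete for oxidants, possibly alongside photocorrosion or changes in the graphene oxide. We can distinguish these by adding fresh catalyst at the plateau and testing washed, used catalyst in fresh solution. Both composites beat bare ZnO, but neither wins outright, and 35% parent loss does not establish mineralisation or adequate treatment.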